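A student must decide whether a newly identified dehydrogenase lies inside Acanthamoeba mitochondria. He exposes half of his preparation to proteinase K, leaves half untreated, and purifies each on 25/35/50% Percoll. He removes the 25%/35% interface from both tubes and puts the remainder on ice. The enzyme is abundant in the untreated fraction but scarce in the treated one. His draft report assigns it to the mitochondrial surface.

Question 1: Why is his assignment premature?

Answer: The mitochondria themselves may have left that fraction. Digestion can drop them, intact, to 35%/50%, probably by releasing membranes that act as floats.

Question 2: What should he measure next?

Answer: He should probe both interfaces from both tubes for the dehydrogenase and for surface, intermembrane-space, matrix and contaminant markers. Evidence for the shift is narrow, so he must confirm it.

Question 3: What would support an internal location?

Answer: The dehydrogenase would accompany the protected internal markers downward while the surface marker disappeared.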